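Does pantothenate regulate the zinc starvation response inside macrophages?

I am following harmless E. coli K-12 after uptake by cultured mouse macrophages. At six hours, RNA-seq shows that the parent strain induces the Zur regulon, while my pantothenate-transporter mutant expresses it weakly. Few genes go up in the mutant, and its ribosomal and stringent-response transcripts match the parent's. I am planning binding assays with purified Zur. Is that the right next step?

Test whether the mutant can still induce an unrelated gene inside macrophages before you purify anything. A quiescent cell misses whatever the parent turns on, which looks like repression. Your matching transcripts cannot exclude that, since relative abundance does not measure ongoing synthesis.

Confirm that an anhydrotetracycline-inducible fluorescent reporter works in both strains in medium. Then pulse separate wells at one and six hours, alongside vehicle controls. Two hours at 300 ng/mL is a reasonable starting point. Constitutive GFP cannot answer this question because it lingers in inactive cells.

Stain all bacteria independently and score the fraction above the vehicle threshold in each biological replicate. Compare with the parent at the same time, since only a minority may respond. Plate parallel lysates, especially as macrophages readily kill K-12.

Losing the early response without a corresponding loss of viability points to quiescence. Keeping it makes Zur or local zinc availability worth pursuing. If the parent stays dark, the test is uninformative. The supporting evidence covers just one species, so let your result decide, and meanwhile report only reduced regulon expression.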